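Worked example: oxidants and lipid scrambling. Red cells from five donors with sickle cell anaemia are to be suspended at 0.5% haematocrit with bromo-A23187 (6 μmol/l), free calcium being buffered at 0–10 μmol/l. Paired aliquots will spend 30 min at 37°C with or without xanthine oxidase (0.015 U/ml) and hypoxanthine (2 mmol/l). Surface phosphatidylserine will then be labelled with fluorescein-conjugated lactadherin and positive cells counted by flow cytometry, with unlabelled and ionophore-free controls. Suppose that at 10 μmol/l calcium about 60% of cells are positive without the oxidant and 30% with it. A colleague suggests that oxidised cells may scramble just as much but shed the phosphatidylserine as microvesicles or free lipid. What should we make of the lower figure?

The lower figure should be taken to mean that the oxidant treatment reduces calcium-induced phosphatidylserine exposure, roughly halving the proportion of cells that respond. Shedding is a poor explanation for a fall of this size.

Calcium-loaded red cells do release microvesicles, so the question is how much they would have to lose. The assay counts cells above a fluorescence threshold, and a scrambled cell usually lies well above it. To turn 60% into 30%, half of the responding cells would have to lose most of their surface phosphatidylserine. A modest loss would only make them dimmer positives.

Vesicles cannot readily do this. Phosphatidylserine makes up roughly 15% of red cell phospholipid, and an active scramblase keeps replenishing the outer leaflet from the inner one. A vesicle removes a patch of both leaflets, leaving the remaining membrane still scrambled. Even if a cell shed a fifth of its area, in vesicles twofold enriched in phosphatidylserine, it would retain about 60% of its supply and still bind plenty of lactadherin. Much greater losses would leave small spheres or fragments with obviously altered scatter.

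Loss as free lipid is less plausible still. Phospholipids with two long acyl chains are almost insoluble in water and leave a bilayer very slowly. Oxidation would have to convert and selectively remove most of the phosphatidylserine within 30 min, which is not a realistic effect of this treatment. Moreover, both aliquots receive the same ionophore and calcium, so only the extra shedding caused by the oxidant could contribute to the difference.

Plot the percentage of positive cells against free calcium and compare the paired aliquots across the five donors. Because the ionophore and buffer clamp intracellular calcium, a consistent fall points to inhibition of the scrambling response downstream of calcium entry.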